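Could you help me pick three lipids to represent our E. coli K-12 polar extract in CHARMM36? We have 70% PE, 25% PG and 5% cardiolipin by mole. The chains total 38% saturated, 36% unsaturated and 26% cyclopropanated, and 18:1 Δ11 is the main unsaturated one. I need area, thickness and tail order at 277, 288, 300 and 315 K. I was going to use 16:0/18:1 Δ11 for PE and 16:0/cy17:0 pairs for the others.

Keep your headgroup ratios, but change the tails. Your pairings make 50% of chains saturated, which risks partial gel at 277 K. Use this mixture instead.

- Make the 70% PE as POPE, with 16:0 and 18:1 Δ9.
- Give the 25% PG two cy17:0 cis-9,10 chains and no saturated chain.
- Give the 5% cardiolipin two 16:0 chains, one oleoyl and one cy17:0.

Every 100 lipids then carry 210 chains: 80 saturated, 75 unsaturated and 55 cyclopropanated. That reproduces your 38:36:26.

The non-native Δ9 is deliberate. Three species cannot supply the extract's range of lengths and kink positions, so Δ11 can leave the bilayer overly ordered even at correct saturation. Shifting the kink toward mid-chain counteracts this.

Not every lab finds the same, so run your complete composition at all four temperatures too, with microsecond replicates of both models at 277 K. Compare area, thickness and trans dihedral fraction, including their slopes. Expect up to about 0.02 nm of extra thickness in the cold, but investigate any break from linearity. If you later need permeability or compressibility, use the complete model.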